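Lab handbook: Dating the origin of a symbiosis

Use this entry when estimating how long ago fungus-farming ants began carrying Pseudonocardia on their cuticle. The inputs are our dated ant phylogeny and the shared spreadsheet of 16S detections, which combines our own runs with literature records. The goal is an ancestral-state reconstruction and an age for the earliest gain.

1. Recode as unknown every species supported only by captive colonies or whole ants. Captivity can add cuticular Pseudonocardia, and early-diverging lineages carry close relatives internally. False presences on early branches pull the gain toward the root, potentially by tens of millions of years. Strain retention in Acromyrmex earns other genera no exemption.
2. Trace the remaining records to their tissue, detection method and colony count, because culturing magnifies rare strains and nestmates are not independent replicates.
3. Assign presence where field cuticles are consistently positive and absence where they are adequately sampled and negative. A conflicting captive positive probably reflects acquisition.
4. Qualify each absence with 1 − 0.05^(1/n), the 95% upper prevalence bound for n independent negative colonies under reliable detection. Five colonies still allow about 45%.
5. Reconstruct under loose and strict criteria, with rarefied and unrarefied counts, and with sporadic carriers such as Apterostigma dentigerum coded both ways. This reveals which decisions control the age.
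6. Report the range of ages and the localities sampled, since field evidence is geographically narrow.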